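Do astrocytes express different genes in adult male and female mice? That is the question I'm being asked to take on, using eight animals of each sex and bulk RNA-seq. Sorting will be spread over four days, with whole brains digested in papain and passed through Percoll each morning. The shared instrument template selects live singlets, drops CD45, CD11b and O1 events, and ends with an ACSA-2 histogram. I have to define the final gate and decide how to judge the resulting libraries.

The easy option is a line just above background. It would sweep in ACSA-2-intermediate events, though, and those raise neuronal and endothelial markers when pooled with the high cells. Nothing earlier in the template is aimed at neurons or vessels. And however badly adult neurons fare in papain, I can't infer from their death that their RNA is gone. If the share of intermediate events varied among mice, I might mistake that for astrocyte biology.

Here is my order of work.

First, I leave the upstream gates in place. O1 removes mature oligodendrocytes, which pick up a little ACSA-2 stain, while CD45 and CD11b remove myeloid cells whose Fc receptors can hold the antibody.

Second, I replace the single threshold with two regions, high and intermediate, and check on a forward versus side scatter plot that they have distinct profiles.

Third, I try it out before day one. I want qPCR for astrocyte, neuronal and endothelial genes on high cells alone, high and intermediate together, and unsorted suspension, plus the yield of each. The evidence is thin on how much purity I gain and how many astrocytes I lose, so I'll measure what I can. If neither sort gives good depletion, the preparation and gates need another look.

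Fourth, I collect just the high region, judged the same way for both sexes on all four days.

Fifth, I make a table of log2 transcripts per million. Aldh1l1, Slc1a2 and Aqp4 should stand well above Tubb3, Dcx, Reln, Pecam1 and Tie1. Faint readings for those five are expected and won't mean the sort failed. Because Dcx and Reln label only subsets of neurons, Snap25 and Syt1 go in too, although I have no benchmark for them.

My final gate will be ACSA-2-high, and I'll compare the sexes after seeing low neuronal and endothelial signals in my own libraries.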